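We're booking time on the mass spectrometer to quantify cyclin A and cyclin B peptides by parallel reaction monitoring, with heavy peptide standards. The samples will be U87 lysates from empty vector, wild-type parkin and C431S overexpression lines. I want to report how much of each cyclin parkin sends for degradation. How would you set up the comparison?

Most people would subtract wild type from C431S and call the difference degraded protein. However, C431S also relieves repression of both cyclin transcripts in U87, and peptide abundance cannot distinguish reduced production from faster destruction.

Split each harvest for RT-qPCR. On seeing weaker repression by the mutant, add parkin tagged N-terminally with a nuclear export signal, confirm its relocation, and dial wild type down to its low abundance. Expect this fusion to lower cyclin B peptides while sparing cyclin A and both mRNAs. Report abundance changes, and take cyclin B into half-life and ubiquitination assays.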